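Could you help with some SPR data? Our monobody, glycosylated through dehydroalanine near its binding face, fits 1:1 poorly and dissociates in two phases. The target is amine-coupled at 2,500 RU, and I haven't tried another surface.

I'd suspect the surface first, although your monobody may also be a mixture. Amine coupling creates differently accessible sites, and 2,500 RU can encourage mass transport limitation and rebinding. Separately, addition to dehydroalanine usually gives both L and D epimers, which could have different off-rates so close to the binding face.

I'd work in this order:

1. Run the unmodified parent on the existing chip, with any free cysteine capped. If it is also biphasic, suspect the surface. A clean 1:1 fit points towards the modified sample.
2. Compare 30 and 100 µL/min. Flow-dependent curves indicate transport effects, which call for less target.
3. Make a low-density, oriented surface using a biotinylated tag or Fc capture, aiming for an Rmax of 20 to 50 RU. For a 10 kDa monobody and 50 kDa target, that means 100 to 250 RU of active target. Run about 0.1 to 10 times KD with 0.05% Tween 20, subtracting both reference and buffer responses.
4. Use freshly size-excluded monomer, since a little aggregate can produce a slow tail. Check LC-MS for leftover dehydroalanine or disulfide-linked dimer, and repurify or repeat the addition if needed.
5. If only the glycosylated protein remains biphasic, look for two equal-mass peaks by shallow-gradient reversed-phase HPLC, bearing in mind that epimers can coelute. Isolate them, refold if necessary, and measure each.

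If they won't separate, report both apparent off-rates and obtain an overall affinity by solution competition. The phase amplitudes won't directly give the epimer ratio, because the slower-dissociating form accumulates during injection. For the same reason, slower dissociation after longer injections doesn't prove a conformational change.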